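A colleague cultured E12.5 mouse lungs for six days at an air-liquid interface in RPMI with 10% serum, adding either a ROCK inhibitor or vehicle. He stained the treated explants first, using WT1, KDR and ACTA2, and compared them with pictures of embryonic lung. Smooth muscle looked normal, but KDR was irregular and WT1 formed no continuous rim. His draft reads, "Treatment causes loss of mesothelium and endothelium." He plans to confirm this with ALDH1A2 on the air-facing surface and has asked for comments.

This conclusion would blame the inhibitor for staining that untreated cultures can also show. In lungs grown this way for about a week, WT1, ALDH1A2 and KDR do not reliably reproduce their embryonic patterns. ALDH1A2 therefore cannot confirm the WT1 result, and the air-facing surface offers no guarantee of a rim. Nor does a failed marker establish cell loss, since EMCN can label endothelium when KDR is unreliable.

I would withdraw the sentence and proceed as follows.

1. Most importantly, establish what normal looks like in independent day-six vehicle explants. Expect that they may have no scorable mesothelial outline.
2. Put identically processed sections of uncultured E14.5 lung in the same staining run. If these show the proper WT1 and ALDH1A2 rim while vehicle explants do not, culture is the likely explanation. If they also fail, troubleshoot the staining.
3. Retain only markers that consistently label the right structures in vehicle explants. Try EMCN in place of KDR and continue with ACTA2 or TAGLN. POSTN is a good candidate if matrix matters.
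4. Write into the scoring instructions that absent, broken or misplaced WT1 or ALDH1A2 does not alone indicate drug action, damage or poor dissection. Unless controls validate them, list the mesothelium as not assessable and give no percentage coverage.
5. Ask someone to apply the criteria to coded controls. Change or discard any criterion that flags them, and only then compare treatments.

If mesothelium is his central interest, he should sample from explantation onward to look for a period when the markers hold, or validate an independent lineage label. Questions that need no culture are better answered in uncultured lungs.

These marker problems rest on limited, descriptive evidence, with their timing and cause unknown. His own controls should settle which stains he uses, and he should not claim that culture destroys the mesothelium either.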